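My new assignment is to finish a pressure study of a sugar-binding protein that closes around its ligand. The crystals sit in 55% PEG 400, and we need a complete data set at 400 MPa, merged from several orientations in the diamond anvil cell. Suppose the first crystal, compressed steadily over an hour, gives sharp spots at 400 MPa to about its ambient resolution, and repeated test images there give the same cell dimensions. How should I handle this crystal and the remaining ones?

I would reconsider the compression schedule if diffraction kept vanishing on the way up. That happens with trigonal H-Ras crystals in concentrated PEG, where an overnight pause well below the failure pressure makes higher pressures usable. A flexible protein in PEG brings that case to mind.

Here, though, the crystal would already be at the target with good diffraction and a stable cell. Those are the conditions under which ordinary compression is right, and an extra night would have nothing to rescue.

So I'll read the pressure, collect as wide a rotation range as the cell opening permits, and read the pressure again. I'll keep the dose modest and watch the later frames for radiation damage. The remaining crystals will get the same medium and the same one-hour ramp, with different orientations to fill in the missing reflections. Before merging, I'll check that each diffracts well and that their cell dimensions agree.

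I'll put the ramp time in the methods and start collecting from the first crystal straight away.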